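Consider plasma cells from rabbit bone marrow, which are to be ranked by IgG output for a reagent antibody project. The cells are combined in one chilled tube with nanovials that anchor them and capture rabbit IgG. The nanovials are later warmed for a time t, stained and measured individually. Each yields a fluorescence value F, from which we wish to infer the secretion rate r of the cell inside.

Above background, F is roughly proportional to min(C, B + ert), where C is capacity, e is capture efficiency, and B is neighbors' IgG caught during loading. Cold leaves B above zero and washing cannot remove it, so cells with r = 0 look positive. Shrink B by adding unconjugated anti-rabbit IgG, about 25 µg/mL, to the cells before mixing. This also lowers e, so rinse it out before warming. Keep t near 30 minutes, since every cell reaching C looks identical. These values are provisional for rabbits, so check with an unblocked control and a time course.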